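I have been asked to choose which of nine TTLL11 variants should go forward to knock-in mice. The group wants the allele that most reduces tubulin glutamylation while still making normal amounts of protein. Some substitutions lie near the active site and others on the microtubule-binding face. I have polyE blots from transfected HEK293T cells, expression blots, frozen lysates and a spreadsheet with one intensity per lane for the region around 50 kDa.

My ranking depends on what went into those intensities. PolyE sees glutamate chains on any protein, and in these cells TTLL11 modifies an unknown substrate lying between α- and β-tubulin. Binding mutants keep modifying it, so the spreadsheet could make me discard the best candidate. If that band supplied 40% of the wild-type signal and stayed constant, a true activity of 20% would read as 52%, even after empty-vector subtraction.

I will rerun the lysates on a tubulin-resolving gel at unsaturated loads, alongside wild type, empty vector, inactive E441G and binding-defective I594W. Above all, I will find both tubulins with their own antibodies, because the first band below α may be the unknown protein. I will exclude that protein, divide β polyE by total tubulin to get R, and rank similarly expressed variants by (R_variant − R_empty)/(R_wild-type − R_empty).

The extra band is known only from qualitative overexpression blots, so I will check that I594W retains it while losing tubulin signal. Before we commit animals, I want the leading candidates confirmed with purified enzyme and microtubules.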